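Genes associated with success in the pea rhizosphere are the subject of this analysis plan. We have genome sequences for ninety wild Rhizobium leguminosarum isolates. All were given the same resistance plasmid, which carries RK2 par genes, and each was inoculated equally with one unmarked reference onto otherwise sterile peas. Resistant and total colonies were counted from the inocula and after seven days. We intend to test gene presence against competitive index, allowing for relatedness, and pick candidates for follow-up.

The phenotype must be checked before any association is run. A sizeable minority of wild isolates may lose this kind of plasmid without selection, and their plasmid-free cells will be scored as the reference. Retention of one half creates a false threefold disadvantage. The strongest associations could then be genes affecting plasmid maintenance, and adjusting for relatedness would not fix that.

We will inoculate each marked isolate alone onto peas, recover bacteria on antibiotic-free agar at day seven, and transfer at least 100 colonies to selective agar. The resistant fraction, r, is needed for every isolate, since stability in one host does not establish it in another.

Isolates with essentially complete retention keep their counts. For the others, genomic fingerprinting of sensitive colonies from the mixtures will establish their true shares. Where this is impractical, we will estimate the isolate as resistant count divided by r, and only then subtract from the total. Severe cases will be repeated with a chromosomal marker checked against the parent.

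The association will use the logarithm of [p/(1−p)]/[p₀/(1−p₀)], where p and p₀ are the corrected harvest and inoculum shares.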